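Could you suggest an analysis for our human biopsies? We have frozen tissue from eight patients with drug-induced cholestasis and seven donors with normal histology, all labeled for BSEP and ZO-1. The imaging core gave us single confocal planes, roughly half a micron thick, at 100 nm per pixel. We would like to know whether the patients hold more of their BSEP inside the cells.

Each image arises from a slice thinner than a typical canaliculus, so it catches BSEP-rich microvilli in some places and bare lumen in others. That is the probable, though unproven, reason central brightness separates groups poorly. Paired ZO-1 peaks are a firmer guide to membrane, so build the analysis around them.

First, check that your biopsies show two resolved peaks, since the plan depends on that. Lay 8 × 0.3 µm profiles squarely across straight, unbranched segments. With BSEP hidden, accept those with peak heights within 15%, a valley below 20% of the smaller peak, and level tails. Start with separations of 0.8–2.5 µm, adapting for dilation. Retain the top 20–30 per image by symmetry and valley depth.

Next, add up BSEP in 0.5 µm windows centered on both peaks. Divide by the combined signal from the adjoining outer 0.5 µm and a deeper 1 µm cytoplasmic window on each side. The center enters neither sum. Lower values indicate internalization.

Finally, compare one average per person. Because this was developed in rats, validate it on human material with known retrieval and check agreement among donors.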